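Rabbit immunizations are used to rank vaccines by how much specific antibody it takes to halve parasite growth. Yet an identical vaccine can give severalfold different potency in another batch of rabbits, for unknown reasons. Repeating the assay on stored samples cannot expose this, because the animals never change.

In general, scatter within a batch omits variation between batches, so a property of one batch can pass for a property of the treatment.

Consider a worked case.

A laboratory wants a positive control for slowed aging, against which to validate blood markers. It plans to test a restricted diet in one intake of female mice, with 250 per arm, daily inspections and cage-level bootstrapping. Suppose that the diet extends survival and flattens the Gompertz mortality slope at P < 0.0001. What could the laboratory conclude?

The mouse intake corresponds to the rabbit batch, and bootstrapping reuses its animals just as reassaying does. The slope will look too certain, and good markers might later be rejected for failing to track slowing that isn't there. Concurrent controls address the vaccine problem, but are insufficient here, because the estimated treatment effect itself can shift.

A benefit can appear in the slope in one cohort and in baseline hazard in another, however significant the first result. The laboratory can conclude that survival improved, and should report the Cox hazard ratio. Before adopting the diet as its standard, it should fit an independent cohort separately and require a similar flattening.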